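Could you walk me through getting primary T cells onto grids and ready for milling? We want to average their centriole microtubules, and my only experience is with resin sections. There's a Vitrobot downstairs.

I'd settle the cells on grids, plunge them, and use fluorescence to target the centrioles, since a randomly placed lamella will usually miss them. There is no fixation or heavy metal staining.

Label live cells with about 200 nM SiR-tubulin for an hour or two. It stabilises microtubules, so use centrin-GFP if that matters and you can transduce. Glow discharge 200 mesh gold holey carbon grids, coat with 0.01% poly-L-lysine and rinse. Apply 3 to 4 µl at roughly 3 million cells per ml and leave for ten minutes in a humid dish, aiming for a few cells per square. Anti-CD3 coating draws the centrosome towards the film, making its height more predictable, but activates the cells.

Set the Vitrobot to 37°C and 90% humidity. Cover the pad facing the cells with Parafilm, blot from behind, trying 6, 9 and 12 seconds, and plunge into liquid ethane. From then on, keep everything under liquid nitrogen and precool your tools.

Clip into FIB AutoGrids and take cryo-fluorescence stacks. Apply protective platinum, mill at about 10 degrees, and finish at 150 to 200 nm, rechecking fluorescence along the way if possible.

Check a few lamellae in the TEM before scaling up. If the cytoplasm is crystalline, add DMSO briefly next time, trying 2.5% and 5%, and keep the lowest that reliably vitrifies, since excess costs contrast. Budget for dozens of centrioles, and practise clipping on empty grids first.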